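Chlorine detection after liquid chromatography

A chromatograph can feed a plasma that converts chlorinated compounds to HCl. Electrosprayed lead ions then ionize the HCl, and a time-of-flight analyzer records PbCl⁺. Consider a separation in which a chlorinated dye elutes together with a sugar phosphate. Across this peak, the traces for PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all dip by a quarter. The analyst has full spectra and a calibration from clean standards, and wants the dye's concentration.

The coeluting phosphate supplies phosphoric acid, which turns reagent ions into PbH₂PO₄⁺. This product probably still ionizes HCl, although that reaction is only inferred. Lead favors chloride, as its aqueous formation constants suggest, so expect a chlorine loss only about a third as large as the dip. Dividing by the reagent traces would inflate the result. Instead, measure a fixed chlorine standard with and without the coeluting phosphorus level, divide the dye's apparent concentration by the fraction of response retained, and confirm by spike recovery. Phosphorus above about 500 µmol/L remains untested.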